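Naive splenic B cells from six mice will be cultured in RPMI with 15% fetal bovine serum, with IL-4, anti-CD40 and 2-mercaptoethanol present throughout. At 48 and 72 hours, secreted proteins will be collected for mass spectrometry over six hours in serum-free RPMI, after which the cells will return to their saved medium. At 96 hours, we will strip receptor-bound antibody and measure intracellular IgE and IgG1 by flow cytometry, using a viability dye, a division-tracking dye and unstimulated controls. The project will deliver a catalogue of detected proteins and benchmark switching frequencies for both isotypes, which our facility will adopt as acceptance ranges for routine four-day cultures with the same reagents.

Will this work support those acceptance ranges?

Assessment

IL-4 and anti-CD40 should drive switching to both IgG1 and IgE. They also induce CD23, which captures secreted IgE and can make unswitched cells look positive. Stripping bound antibody before intracellular staining deals with that, so I trust the readout. The tracking dye can slow growth at high loading, but ordinary concentrations are well tolerated, and serious toxicity would show in the viability stain.

Serum-free RPMI keeps bovine proteins out of the mass spectrometer, but it also withdraws lipids, transferrin, albumin and growth factors. The cells lose these for twelve of their 96 hours, starting just as rapid division and switch recombination get under way. Activated B cells can cycle in roughly eight to twelve hours, so the interruptions could cost up to about one division. Switching rises with division number, and IgE generally needs more divisions than IgG1, so the two frequencies could shift unequally. Serum withdrawal can also lower PI3K and Akt signalling, which normally restrains the switching enzyme AID, so switching per division might rise. I cannot assume those effects cancel, even with the stimuli and mercaptoethanol maintained.

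Returning the saved medium restores serum and accumulated factors, but it cannot undo altered signalling or replace cells lost during washing. The viability dye excludes dead cells without correcting for which ones died. Unstimulated controls barely switch, so they cannot reveal the distortion either. Since all six mice receive the same handling, their results could agree closely around a value that routine cultures would not reproduce, leading the facility to reject good cultures or accept poor ones.

As designed, the work supports a catalogue of proteins detected under these collection conditions, but I would not adopt the acceptance ranges. I think a meaningful shift is a substantial risk, although its direction is uncertain. Split each mouse's cells at the outset, keep one portion in uninterrupted 15% serum for 96 hours, and derive the ranges from that portion.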